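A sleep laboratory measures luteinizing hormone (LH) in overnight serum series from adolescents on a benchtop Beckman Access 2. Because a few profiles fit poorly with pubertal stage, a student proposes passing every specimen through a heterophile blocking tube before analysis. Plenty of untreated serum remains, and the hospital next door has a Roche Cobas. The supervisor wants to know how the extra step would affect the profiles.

**Question 1. What should the student expect the tubes to do?**

Most values will probably move very little, but a substantial minority may jump 2- to 40-fold and could pass for LH pulses. The same treated sera should stay steady on Roche. Expecting a fall overlooks the reagent design. The Access uses the same LH chemistry as the larger DxI, with particles carrying goat anti-mouse antibody complexes. These probably interact with the blocker's mouse antibodies, although that explanation is unproven.

**Question 2. How should the proposal be tested?**

First, check the insert for anti-mouse components and send the puzzling sera, untreated, to the Cobas. Then measure treated and untreated aliquots on both instruments. Include several interference-free controls, since a single control could easily escape a sporadic effect.

Plot each treated/untreated ratio on a log scale. Report the median, the range and, most importantly, the fractions that doubled or halved. Run a Wilcoxon signed-rank test, remembering that a nonsignificant result can conceal huge individual errors.

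Obtain the coefficient of variation (CV) from replicates and flag changes exceeding about 2.8 × CV. A CV of 5%, for example, gives a limit of 14%. Use the untreated pairs to establish the ordinary bias between instruments.

**Question 3. How should the results be interpreted?**

Compare every flagged specimen with its Cobas values, allowing for that bias. A rise on the Access alone suggests a tube artifact and must never enter a profile as corrected LH. A fall into agreement suggests real interference.

If untreated results disagree, keep investigating even when blocking raises the value or leaves it alone. Ask the manufacturer about blockers for interference against goat antibodies or the alkaline phosphatase label. Evidence on how often the jumps occur is limited, so the student needs to establish this with the laboratory's own tubes and sera.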